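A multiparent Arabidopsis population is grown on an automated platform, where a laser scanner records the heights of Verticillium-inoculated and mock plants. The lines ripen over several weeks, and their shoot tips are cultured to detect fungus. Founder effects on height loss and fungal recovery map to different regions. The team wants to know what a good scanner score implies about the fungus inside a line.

Answering "nothing, because the loci differ" would overlook a correlation that arises whenever both traits follow development time. Its size can be derived.

Define D as days to maturity in mock plants, because infection shifts the schedule. Define H as mean inoculated height over mean mock height, which compensates for inherited size. Define C as the percentage of tips yielding fungus at first fruit maturity, a matched stage being necessary because shoot invasion starts near flowering. Quantitative PCR helps where cultures saturate.

Standardise all three across lines, and regress each trait on D:

H = aD + u

C = bD + v

Here a = r(H,D), b = r(C,D), and the residuals u and v are uncorrelated with D. Multiplying the equations and averaging gives:

r(H,C) = ab + cov(u,v)

Even if the separate loci leave u and v unrelated, ab survives. When slow lines keep less height and harbour less fungus, both coefficients are negative. Supposing a = −0.6 and b = −0.5, the product is +0.3. A good scanner score then loosely predicts more fungus.

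The residual variances are 1 − a² and 1 − b², so the correlation left after allowing for development is:

[r(H,C) − ab] / √[(1 − a²)(1 − b²)]

Bootstrap lines to obtain its interval. A value near zero fits the developmental explanation without proving it.

The algebra is general, but evidence for those signs is limited. Estimate a and b separately in each season, with shared reference lines, since stunting ranks can reverse.

Finally, map and select H and C individually. Compare their loci with those for D, remembering that overlap may be linkage or pleiotropy. If H maps inconsistently, use inoculated height with genetic dwarfs removed, and verify that the resulting loci do not appear in mock plants.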